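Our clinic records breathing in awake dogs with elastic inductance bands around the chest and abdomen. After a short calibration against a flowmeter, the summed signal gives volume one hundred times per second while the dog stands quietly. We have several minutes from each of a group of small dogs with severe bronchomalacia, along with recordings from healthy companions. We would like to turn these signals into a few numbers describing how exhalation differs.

Start from how an affected dog can empty its lungs: a quick expulsion, probably driven by the abdomen, and then a prolonged trickle.

Let tidal volume be VT and expiratory time be Te. In an idealized breath, suppose 90% of VT leaves evenly during the first quarter of Te. Early flow is 3.6 VT/Te, and later flow is about 0.13 VT/Te. Half the volume is gone while flow is still high, so the usual scooping index, peak flow divided by mid-volume flow, equals 1, just as for constant flow. The trickle gets a tenth of a volume axis but three quarters of a time axis. The measurements must therefore use time.

1. Differentiate the lightly smoothed volume signal to obtain flow, and check for drift. Do not resample by volume.
2. Choose five to ten steady breaths. Close each expiration at the next sustained inspiration, so that noise cannot truncate it.
3. On the flow-time plot, find when flow drops below 25% of its peak, after that peak. Divide the remaining expiratory time by Te. Our idealized breath gives 0.75.
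4. Plot the volume yet to be exhaled, V(t), and calculate 100 × ∫V(t)dt / (VT × Te). Constant flow draws a triangle, giving 50%. Our breath gives 100 × (0.25 × 0.55 + 0.75 × 0.05), or 17.5%.
5. For support, divide peak expiratory by peak inspiratory flow. The initial burst should raise this ratio.
6. Report medians per dog, confirming that the pattern repeats and that volume keeps falling during the tail, unlike in a resting pause.

A fraction above 0.14 or an area of 31% or less is a provisional flag. Inspect borderline or conflicting traces. These cutoffs rest on limited facemask evidence, so validate them for bands against blinded bronchoscopy. Normal values cannot exclude collapse.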